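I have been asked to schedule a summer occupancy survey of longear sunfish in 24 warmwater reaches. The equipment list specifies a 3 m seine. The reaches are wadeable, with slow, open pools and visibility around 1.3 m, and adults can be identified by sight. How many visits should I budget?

The number of repeats depends on a detection rate that comes with an inherited method. If that method is inefficient, a normal-looking schedule leaves many false absences. Two independent visits miss 9% of occupied sites at a detection probability of 0.7, but 49% at 0.3.

My seine could be the inefficient choice, making these sunfish look patchy. For bass, chub and dace, snorkeling tends to do better even around 1 m visibility, possibly because they avoid nets, and haze reduces seine detection too. For sunfish I can only suspect the same.

Before fixing the calendar, I'll use both methods twice at several reaches, always snorkeling first because hauling disturbs the habitat. I'll estimate each method's detection probability, p, with its uncertainty. Then I'll adopt the better method and budget enough visits, k, to make (1 − p)^k acceptably small, with two as the minimum.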